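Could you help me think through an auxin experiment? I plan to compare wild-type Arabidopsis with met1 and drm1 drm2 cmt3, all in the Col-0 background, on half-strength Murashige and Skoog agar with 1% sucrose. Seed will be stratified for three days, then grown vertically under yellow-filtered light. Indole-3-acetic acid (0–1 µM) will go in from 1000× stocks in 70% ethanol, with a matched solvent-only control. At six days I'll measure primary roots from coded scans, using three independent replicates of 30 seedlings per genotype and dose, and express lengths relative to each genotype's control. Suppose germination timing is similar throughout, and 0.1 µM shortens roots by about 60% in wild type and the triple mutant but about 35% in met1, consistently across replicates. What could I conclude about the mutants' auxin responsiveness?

The design supports a direct comparison. The lines share a background, the roughly 0.07% ethanol is matched in the controls, yellow filtering limits IAA breakdown, and similar germination gives every genotype the same time to grow.

The point worth weighing is that met1 seedlings can have shorter roots without treatment. Normalising to each genotype's control handles a proportional growth defect, but percentage inhibition could still be compressed if much of the root were length that auxin cannot remove. For seedlings germinated on IAA, that is roughly the first millimetre or two, against a typical six-day wild-type root of around two centimetres. The met1 controls would have to be only a few millimetres long for this to turn 60% inhibition into 35%. That is unlikely for seedlings germinating and growing reasonably well, and it would be obvious in your scans.

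Report absolute lengths alongside the normalised curves, and test the genotype-by-dose interaction on log-transformed lengths, using the three independent replicates as the units of replication. The other doses will show whether the met1 curve is shifted towards higher concentrations or has a smaller maximum response.

You could conclude that met1 is less responsive to applied IAA in primary root growth, while drm1 drm2 cmt3 responds like wild type at 0.1 µM. This is consistent with MET1-dependent CG methylation contributing, directly or indirectly, to a normal root auxin response.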